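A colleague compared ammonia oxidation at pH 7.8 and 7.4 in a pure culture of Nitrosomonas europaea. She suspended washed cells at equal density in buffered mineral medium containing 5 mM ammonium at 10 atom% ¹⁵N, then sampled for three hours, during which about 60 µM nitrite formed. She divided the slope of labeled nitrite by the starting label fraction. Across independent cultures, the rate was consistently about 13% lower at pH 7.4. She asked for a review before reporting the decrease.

Labeled nitrite accumulates at the oxidation rate multiplied by ammonium's ¹⁵N fraction at that moment. Dividing by the starting fraction is therefore valid whenever that fraction holds steady. It fails when regeneration adds appreciable unlabeled ammonium to a small pool, as can happen in natural communities. There, unequal dilution between treatments can create a difference of this size, and one must track the fraction or check it with labeled nitrite.

These flasks held washed cells in mineral medium with 5 mM ammonium. Lowering the fraction by even 1% of its value would take about 50 µM of unlabeled ammonium, far more than these cells could plausibly release in three hours. Oxidation itself removes both isotopes almost in proportion, and it consumed only about 1% of the pool.

Her calculation stands, and no additional tracer incubations are needed. She should keep rate = slope of [¹⁵NO₂⁻] / 0.10 and report the 13% decrease under these conditions, with a confidence interval based on the independent cultures.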